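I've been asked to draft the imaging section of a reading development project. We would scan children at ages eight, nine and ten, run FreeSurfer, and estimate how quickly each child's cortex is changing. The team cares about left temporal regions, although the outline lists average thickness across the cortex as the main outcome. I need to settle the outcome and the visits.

What catches my eye is that we want individual slopes from a two-year window. In healthy older adults, such slopes have reliability around 0.25 even with longitudinal processing, and averaging the whole cortex gains little over a typical region. They need six to eight years. Children change differently, so I need paediatric numbers before crediting the average with any advantage.

I'll find matching cohorts processed with the longitudinal stream, with at least four scans per child over more than four years. For each candidate measure, S will be the variance of slopes in percent per year, adjusted for age, sex, cohort and scanner. E will be half the variance of percentage differences between children's rescans on different days.

With linear change and independent errors, reliability is S/(S + E/T). T sums the squared deviations of visit years from their mean, giving 2 now and 20 for visits at eight, ten, twelve and fourteen.

I'll propose left temporal thickness. If it reaches about 0.7 on our schedule, the visits stay. Otherwise, I'll request the shortest extension that gets it there.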